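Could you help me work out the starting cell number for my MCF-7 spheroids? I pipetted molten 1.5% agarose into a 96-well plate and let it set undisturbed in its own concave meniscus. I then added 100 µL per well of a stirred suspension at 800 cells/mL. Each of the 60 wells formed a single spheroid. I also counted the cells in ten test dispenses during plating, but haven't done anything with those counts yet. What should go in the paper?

Spheroids like these arise when cells sink onto a curved surface they cannot adhere to, slide to its lowest point and stick to each other. The starting number depends on how many cells enter the well and whether anything stops them on the way down.

That descent becomes a concern when microwells are cast around a solid mold. Removing even a polished or coated mold can tear the agarose, leaving walls that may hold up to about half of the cells, mostly for days. The seeded number is then only an upper bound. Your gel set as a free liquid surface, and nothing was pulled out of it, so that damage cannot have occurred. You can use the delivered count in the ordinary way.

1. Calculate the nominal dose. A volume of 0.100 mL at 800 cells/mL gives 80 cells per well.
2. Add your ten dispense counts and divide by ten. Use this mean as the starting number, since it reflects what actually left the pipette.
3. Calculate the sample standard deviation of those counts. Random sampling alone gives a spread near the square root of the mean, or about nine cells at this dose. A much wider spread would point to uneven mixing or pipetting.
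4. Compare the mean with 80. If they differ appreciably, review the stock count and dilution, and keep the counted value for your analysis.
5. Report the nominal dose and the delivered mean with its standard deviation, stating that it came from ten dispenses at plating. Describe how the agarose surface was formed, and say that all 60 wells produced one spheroid.

There is no wall loss to subtract and no reason to change your plates. The counts you already have are enough to finish the paragraph.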